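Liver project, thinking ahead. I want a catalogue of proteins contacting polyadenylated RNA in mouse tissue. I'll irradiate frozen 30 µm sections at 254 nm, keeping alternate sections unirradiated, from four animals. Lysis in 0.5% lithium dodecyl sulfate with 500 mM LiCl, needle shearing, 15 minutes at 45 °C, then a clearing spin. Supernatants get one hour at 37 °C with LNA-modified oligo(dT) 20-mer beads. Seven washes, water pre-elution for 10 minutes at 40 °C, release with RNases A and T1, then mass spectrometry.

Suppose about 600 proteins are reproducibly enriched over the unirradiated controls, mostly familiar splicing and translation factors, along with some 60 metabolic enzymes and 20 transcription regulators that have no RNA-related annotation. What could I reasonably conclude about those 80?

The transcription regulators make me wonder about genomic DNA, since UV can crosslink proteins to it and LNA probes could catch A-rich fragments. To explain those 20 hits, though, DNA would have to be captured, retained and then give up its proteins. It should stay largely double-stranded at 45 °C in high salt, the warm water step strips weak hybrids, and RNases A and T1 would leave DNA-linked proteins on the beads. Duplex DNA also crosslinks relatively poorly. Together, these barriers make DNA an unlikely source.

Could the enzymes simply be abundant liver proteins sticking to the beads? Some will stick, but about equally in unirradiated sections, so that wouldn't produce reproducible enrichment. The detergent and salt should also remove most partners that merely associate with a true RNA binder.

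I would conclude that the 80 are credible candidate RNA-binding proteins, most of which directly contact RNA in the poly(A)-selected fraction of liver, and I would include them in the catalogue. The result doesn't tell me which transcripts they touch, what fraction of each protein is bound, or whether the contact has a function. For any I wanted to pursue, CLIP would identify the RNA partners.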